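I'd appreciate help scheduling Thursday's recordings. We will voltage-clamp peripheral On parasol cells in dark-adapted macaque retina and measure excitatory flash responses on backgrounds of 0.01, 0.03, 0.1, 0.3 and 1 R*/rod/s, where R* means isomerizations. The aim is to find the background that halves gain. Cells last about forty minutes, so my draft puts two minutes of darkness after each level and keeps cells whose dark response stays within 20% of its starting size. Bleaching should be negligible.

Replace those dark intervals with a reference background near 0.05 R*/rod/s. In darkness, a circuit nonlinearity holds down weak responses, and it appears to loosen after light exposure even without appreciable bleaching. A healthy cell could therefore exceed your 20% limit while a fading one passes. The recovery time is poorly known, so two minutes may not reset it.

For Thursday, use this order:

1. Start with fresh tissue and collect every dark response first, at several flash strengths.
2. Immediately measure the reference, where weak responses scale linearly.
3. Alternate test levels with the reference. Fix the reference flash, but adjust test flashes to give similar, unsaturated responses.
4. Calculate gain as the baseline-subtracted response divided by flash strength. Once reference gain plateaus, compare it with earlier visits and discard stretches with lasting shifts beyond trial-to-trial uncertainty.
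5. Fit G = Gmax/(1 + I/I0), where I is the background and I0 is your halving level.

Leave Gmax free, since dark gain sits slightly below the peak. Expect I0 to be roughly 0.08 R*/rod/s.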